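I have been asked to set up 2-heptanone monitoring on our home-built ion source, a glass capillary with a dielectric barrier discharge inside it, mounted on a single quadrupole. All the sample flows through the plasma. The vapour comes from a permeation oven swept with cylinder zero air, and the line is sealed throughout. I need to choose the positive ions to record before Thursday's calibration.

My instinct is to record MH⁺ at m/z 115, with the NO⁺ adduct at 144 as a fallback. But this air holds only a few ppm of water, so both could be nearly empty. Proton transfer can still dominate, now from an ion at 29, probably N₂H⁺.

The energy released is the ketone's proton affinity minus that of the donor's neutral base. That gives roughly 840 − 494, or 350 kJ/mol, against about 150 from H₃O⁺. The ketone would break up, chiefly to 45 and 55, although I have no collision cell.

I will therefore scan a blank from m/z 10 first. Peaks at 29, 30 and 32 mean dry chemistry, while water clusters at 37 and 55 mean humid chemistry. For calibration, I will bubble about three quarters of the inlet flow through pure water, wait at least eight minutes and hold the humidity steady. Then I can record 115 and its hydrate at 133.

The mechanism is inferred from limited evidence, so I will run the standard both ways on our source.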